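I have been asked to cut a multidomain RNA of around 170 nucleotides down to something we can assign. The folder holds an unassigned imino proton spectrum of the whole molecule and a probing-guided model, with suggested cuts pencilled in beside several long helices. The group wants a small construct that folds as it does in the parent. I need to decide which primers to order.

Those long helices pair distant stretches of sequence, so many cuts will leave a strand free to find a new partner. A deeper cut could remove that strand and rescue the fold. I therefore cannot stop at my first bad construct. Nor can I trust the pencil marks, since probing and prediction can overlook an essential end nucleotide.

I'll order primers stepping inward by 10 nucleotides from each end, allowing for bases added for transcription. Symmetric fragments come first, then unequal combinations, including ones shorter than any failures. Each gets an imino spectrum under the parent's exact conditions. I'll record gains and losses, provisionally calling a parent peak core if any shorter fragment retains it.

Wherever adjacent fragments bracket a change, even two failures, I'll fix one end and extend the shorter fragment base by base, then try trimming the opposite end. The shortest with all core peaks and nothing new goes to a NOESY overlay. Evidence for such sharp boundaries is thin, but my scan will show whether we have one.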